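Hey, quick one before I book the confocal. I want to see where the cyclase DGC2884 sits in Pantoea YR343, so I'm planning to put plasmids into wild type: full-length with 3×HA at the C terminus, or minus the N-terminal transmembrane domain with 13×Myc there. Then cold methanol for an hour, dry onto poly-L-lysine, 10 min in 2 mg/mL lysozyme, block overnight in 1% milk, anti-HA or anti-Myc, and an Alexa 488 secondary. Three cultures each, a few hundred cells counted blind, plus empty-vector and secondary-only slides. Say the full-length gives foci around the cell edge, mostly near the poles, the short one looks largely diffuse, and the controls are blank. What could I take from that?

The comparison asks whether removing the membrane anchor changes where DGC2884 accumulates. Blank controls would tie the signal to the tagged proteins, and methanol followed by lysozyme is a reasonable way to admit antibodies into a Gram-negative cell.

The tags deserve thought because they differ, and 13×Myc is fairly large. To produce this contrast alone, HA would have to create peripheral foci, or Myc would have to abolish them or be extensively clipped off. Both tags sit at the opposite end from the anchor, and 3×HA has no inherent membrane or polar targeting activity. Loss of the transmembrane domain is a much simpler explanation. An anti-Myc blot would readily confirm an intact truncated protein, while any effect on catalysis matters little to a claim about location.

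Plasmid expression could also generate polar aggregates. However, foci distributed around the edge fit membrane-associated clusters better than the usual one or two large inclusion bodies, and the diffuse truncation argues against general precipitation during fixation. Expression level could still influence how prominent the clusters look.

The reasonable reading is that plasmid-expressed DGC2884 forms foci at the cell envelope, preferentially near the poles, and that its N-terminal transmembrane region is needed for that pattern. The images would not show that this region is sufficient for polar targeting, that localisation is required for cyclase activity, or that native levels give equally strong foci. For the localisation question, the confocal is worth booking as planned.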